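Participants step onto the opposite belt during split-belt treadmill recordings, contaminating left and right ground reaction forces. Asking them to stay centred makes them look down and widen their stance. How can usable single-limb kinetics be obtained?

Let people walk naturally, record extra strides and discard the contaminated ones. Allow about six minutes of familiarisation, then record two to three minutes per condition, aiming for at least 20 to 30 clean stances per limb. Give them a target at eye level, aligned with the belt gap, and centre any harness over it.

Detect crossovers automatically by comparing heel and forefoot markers, allowing for shoe width, with the gap position. Without markers, flag cycles in which a belt fails to unload below about 20 to 50 N during the expected swing. Check the flags by eye on a few trials, and exclude the affected stances on both sides, since one crossover can corrupt both. Count clean stances before the participant leaves.

If too few survive, try brief verbal cues between recordings, or show a live view of their feet on a screen straight ahead. Feedback can still alter gait, so use it in every condition and compare step width with uncued walking.

Where consecutive strides are essential, summing both plates recovers the stance limb's force during single support. Double support with both feet on one plate needs a decomposition algorithm, validated against your clean steps and most trustworthy vertically. Pressure insoles are a fallback for vertical force, and overground plates for full kinetics in habitual crossers.

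Report rejection rates by condition, because exclusion preferentially removes narrow steps.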